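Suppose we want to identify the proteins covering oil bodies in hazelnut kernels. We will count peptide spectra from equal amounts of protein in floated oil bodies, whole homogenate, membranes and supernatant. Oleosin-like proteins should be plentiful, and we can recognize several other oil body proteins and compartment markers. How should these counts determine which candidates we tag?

The usual enrichment cutoff can discard good candidates. Counts estimate shares, so enrichment equals droplet share divided by control share, and two large shares can give one. Lobosphaera incisa's major droplet protein is abundant and unenriched, yet its fusion targets droplets in tobacco pollen tubes. Fractionation might blur its shares, or much of it might reside elsewhere.

The numerator therefore deserves separate consideration. If other oil body proteins rise and contaminant markers fall, keep the hazelnut preparation and take no cutoff from a flat oleosin. Tag the abundant proteins, especially oleosin-like ones, even without enrichment.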